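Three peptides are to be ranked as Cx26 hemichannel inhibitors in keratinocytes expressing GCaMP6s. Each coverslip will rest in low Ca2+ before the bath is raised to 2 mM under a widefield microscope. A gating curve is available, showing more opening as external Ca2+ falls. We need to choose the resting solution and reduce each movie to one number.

Begin with what generates the light. Restored Ca2+ probably enters briefly before closing the channels, giving a spike within 20 seconds. A broad wave follows, peaking at 2–3 minutes, possibly through release from intracellular stores. Therefore, total area = spike area + wave area.

Because the wave lasts minutes, the second term dominates. The gating curve describes only channel opening and cannot predict this term. Preincubation at 20 µM can eliminate the wave, leaving little signal for any peptide to reduce. It follows that the starting concentration must be chosen to preserve the wave.

Equilibrate in 60 µM Ca2+ for 15 minutes at room temperature. Record a 20-second baseline, F0, then ten minutes at 2 mM, and finish with about 0.4 µM ionomycin. With ΔF = F − F0 averaged across cells, calculate A = ∫ΔF dt / peak ionomycin ΔF, integrating from add-back until just before ionomycin.

Rank the peptides by A once untreated controls show both phases. Evidence for the lower limit is thin, so try several starting concentrations and keep whichever best separates blocked from unblocked cultures.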